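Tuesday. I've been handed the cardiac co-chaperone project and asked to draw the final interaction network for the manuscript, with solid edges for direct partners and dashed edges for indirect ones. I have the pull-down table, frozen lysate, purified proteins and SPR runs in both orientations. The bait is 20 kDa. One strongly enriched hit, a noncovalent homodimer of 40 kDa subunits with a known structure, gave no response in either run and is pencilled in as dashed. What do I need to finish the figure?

I should split that dimer on the chip and retest it before assigning its edge. Lysate may have offered the bait free subunits, while our concentrated stock is mostly paired. If the bait recognizes the contact between subunits, reversing the assay never uncovered its site.

First, if material allows, I'll run untreated lysate through size exclusion and find the hit by mass spectrometry. Elution near 40 kDa would suggest available monomer.

Next I'll amine-couple it at low density with light activation, aiming for one tether per dimer, and write down the response. I'll repeat the intact tests in both orientations, covering 0.05–25 µM and avoiding acidic regeneration.

If those stay flat, the candidate surface gets 30–60 seconds of 10 mM glycine, then running buffer. I'll go from pH 3 toward 2 and stop at the mildest condition that works.

The checkpoint that matters most is halving. If I couple 800 RU, I need a plateau near 400. A smaller loss could mean incomplete dissociation, multiple tethers or dissociation during coupling. Then I'll repeat the bait series. With one site per subunit, Rmax is remaining response × bait mass / subunit mass, so 400 × 20 / 40 = 200 RU.

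Acid could simply make the protein sticky. Unrelated analytes must therefore not bind it, and bait must not bind an unrelated acid-treated protein. I'll also flow peptides of 15–20 residues from inside and outside the interface over immobilized bait, screening at 20 µM and then titrating.

Specific, concentration-dependent binding earns a solid edge, labeled with the form that binds. Negatives in both intact orientations and on verified monomer remove it from the direct partners. Without verified dissociation, I'll mark it unresolved.

This approach has little evidence behind it, so I need those controls. It won't suit subunits that unfold irreversibly, and my legend can't claim native folding or cellular function.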